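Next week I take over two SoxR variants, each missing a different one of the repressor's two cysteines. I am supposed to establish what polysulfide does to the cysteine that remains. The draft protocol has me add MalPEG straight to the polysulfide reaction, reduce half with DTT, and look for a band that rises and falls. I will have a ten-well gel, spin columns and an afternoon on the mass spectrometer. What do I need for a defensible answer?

Above all, I need to hold back some treated protein before MalPEG goes in. These variants run partly or entirely as dimers after polysulfide, and labeling replaces that band with a PEGylated monomer that DTT strips. The draft would show me only the second half of that story.

I will put each variant at 22 µM in 100 mM Tris-HCl, pH 8.0, plus 150 mM NaCl, and add 0.5 mM polysulfide. Tube A stays unlabeled. Tube B gets 5 mM MalPEG (10 kDa). Tube C gets the same and then 1 mM DTT, or more than 5 mM if the PEG hangs on. Each reagent takes 15 minutes at 30 °C. Nothing gets boiled, and the SDS gel is non-reducing. Six lanes and a ladder will fit.

If A is all monomer, I can reasonably read the reversible shift as a persulfide.

If A has a dimer that B lacks, as I expect, I cannot yet pick a lane to trust. I might have broken a sulfur bridge in B, or allowed uncapped persulfides to join while preparing A. With polysulfide still in the tube, I might also be labeling an ordinary disulfide that it has opened. I will then desalt on the spin columns and repeat, adding a PEG-free tube D stopped with N-ethylmaleimide in the loading buffer.

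Should the dimer survive desalting and tube D, yet still vanish in B, lane A becomes my starting estimate of crosslinking. Should D lose it, I will need acid-quenched intact LC-MS before claiming it was already there.

My instrument time goes to intact masses with and without 5 mM iodoacetamide. I am looking for 32 Da per sulfur and 57 Da per alkylation, making 89 Da for a trapped persulfide, although no monomer peak will name the dimer's linkage.

If the disagreement outlasts all this, I will report a DTT-reversible adduct and name both a persulfide and a labile sulfur bridge as possible precursors.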